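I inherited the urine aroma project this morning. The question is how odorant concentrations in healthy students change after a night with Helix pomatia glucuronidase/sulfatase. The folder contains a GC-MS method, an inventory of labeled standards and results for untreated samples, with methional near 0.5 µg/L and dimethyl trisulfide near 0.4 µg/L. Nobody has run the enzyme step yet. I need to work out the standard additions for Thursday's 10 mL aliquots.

I see no obvious conjugation site on either molecule, but I can't size spikes that way. The treatment can still multiply methional by around ten and the trisulfide by around fifteen, which would overshoot my 1:5 to 5:1 calibration. Multiplying untreated level, volume and rise gives me 0.5 × 10 × 10 = 50 ng for methional and 0.4 × 10 × 15 = 60 ng for the trisulfide, added after incubation. Those rises aren't firmly established, so I'll measure them in several urines first and adjust toward 1:1.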